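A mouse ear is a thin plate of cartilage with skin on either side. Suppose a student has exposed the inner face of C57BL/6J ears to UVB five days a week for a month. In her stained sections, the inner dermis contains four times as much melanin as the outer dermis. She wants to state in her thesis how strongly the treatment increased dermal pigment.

She cannot yet claim a fourfold increase. Repeated UVB on one face can push dermal melanin on the other below its normal level, while the two together stay near normal. Given equal starting values and a constant total, her ratio would mean a 60% gain on one side and a 60% loss on the other. Only unirradiated animals can reveal what actually happened.

She should process matched sham ears with the treated ears, using the same staining and threshold. For each face, she measures dermal melanin area per millimeter of ear length and takes one average per mouse. She then divides the treated mean by the sham mean three times: for the inner face, the outer face and their sum. Each ratio needs a confidence interval. Epidermis is scored separately, since its total can rise when the dermal total does not.

Only an increased sum supports a net dermal gain. The outer-face ratio checks for the decline, which rests on a single laboratory's evidence. If she has no shams, her thesis should say only that the faces differ.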